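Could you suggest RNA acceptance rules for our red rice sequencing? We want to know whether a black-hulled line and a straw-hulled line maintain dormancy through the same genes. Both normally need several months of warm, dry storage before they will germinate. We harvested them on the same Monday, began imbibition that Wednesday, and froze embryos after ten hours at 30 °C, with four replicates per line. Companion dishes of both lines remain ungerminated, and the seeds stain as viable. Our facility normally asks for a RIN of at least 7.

Keep the facility's threshold and apply it to both lines.

Separate expectations are needed when one group has been afterripened. Months of warm, dry storage can leave imbibed seeds about two RIN units below dormant ones, possibly through storage damage or the breakdown of stored transcripts as germination approaches. A cutoff of 7 can then remove an entire treatment. Your seeds went into water two days after harvest and both lines stayed dormant, so neither explanation applies.

1. Extract the eight samples in batches that contain both lines, keeping the embryos frozen until they meet the lysis buffer.
2. Treat with DNase, then check yield, purity and the electrophoresis trace.
3. Re-extract any sample below 7, after looking for thawing, RNase contamination or starch carryover.
4. Prepare all libraries with the facility's standard method, and balance the lines across sequencing runs.
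5. Confirm that replicates cluster together, and test for differences between the lines as usual.

A low score in this experiment should be investigated as an ordinary sample preparation problem.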